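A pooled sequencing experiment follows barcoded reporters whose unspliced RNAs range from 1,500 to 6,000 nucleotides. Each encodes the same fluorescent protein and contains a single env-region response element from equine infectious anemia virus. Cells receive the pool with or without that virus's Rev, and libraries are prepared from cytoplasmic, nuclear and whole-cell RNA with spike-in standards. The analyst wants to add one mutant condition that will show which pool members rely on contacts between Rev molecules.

Begin with what produces a Rev-dependent cytoplasmic read. Rev must enter the nucleus, bind the transcript, and assemble well enough to export it through CRM1. For reporter i, define relative activity from spike-in-normalized counts of unspliced cytoplasmic RNA:

R(i) = [mutant − no Rev] / [wild type − no Rev].

As a rough model, R(i) = A × M(i). Here A represents the mutant's general ability to act in the nucleus, and M(i) is the transcript's tolerance of poor multimerization. We want M(i).

The obvious mutant, L95D, loses nuclear localization together with self-association. That drives A almost to zero, so every barcode drops out whatever its tolerance. Deeper sequencing cannot recover the distinction. The procedure follows from keeping A well above zero.

1. Use L95D with a C-terminal SV40 nuclear localization signal. This raises A while leaving multimerization severely impaired. E109K is the alternative, with normal localization, but its remaining self-association can make dependent reporters look tolerant.
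2. Confirm nuclear protein by immunofluorescence and weakened self-association by proximity ligation.
3. Include a short Rev-dependent reference expected to stay active and a long one expected to suffer. Losing both points to a general defect.
4. Run several Rev doses with wild-type and no-Rev samples, adding wild type with the same signal if resources permit.
5. Calculate R(i)/R(short). The fusion leaves A below one, and this division approximately cancels it. Values clearly below one support dependence, while small departures remain ambiguous.
6. Examine nuclear and whole-cell counts too. Unexported RNA is probably degraded, so a cytoplasmic-to-nuclear ratio alone can understate the loss.

M(i) tends to fall as length increases, counting retained introns, so each reporter needs its own verdict. Added sequence may also bring inhibitory elements, and their effect has not been separated from that of length. Unrelated fillers of equal size offer a check.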